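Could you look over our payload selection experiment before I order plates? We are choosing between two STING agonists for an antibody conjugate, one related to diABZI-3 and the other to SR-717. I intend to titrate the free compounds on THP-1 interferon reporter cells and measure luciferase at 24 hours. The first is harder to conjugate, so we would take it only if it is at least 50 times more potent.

Your 50-fold cutoff rests on one readout time. In these cells, the gap between the parent compounds stretches about 70-fold from 8 to 24 hours, quite likely in part through diABZI-3's slower onset. Your candidate could pass late and fail early.

Run both titrations from plateau to plateau at 8 and 24 hours, three times independently, and test whether the log EC50 ratio shifts. If so, report each ratio with its time and compare onset at equally effective doses. Agreement within error would persuade me that one number suffices. Hold the payload decision until you have both readings.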